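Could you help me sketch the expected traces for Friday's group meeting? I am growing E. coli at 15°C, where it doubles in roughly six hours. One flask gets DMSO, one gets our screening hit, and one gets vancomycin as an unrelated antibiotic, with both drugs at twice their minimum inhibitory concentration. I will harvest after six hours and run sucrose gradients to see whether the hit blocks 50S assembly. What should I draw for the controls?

Particles can sediment near 40S without being 50S precursors. Draw 30S, 50S and 70S for both controls, but give vancomycin an additional feature midway between the subunits. Lysis may be responsible. The evidence is thin, so leave its height open and check your own trace.

A six-hour peak therefore cannot validate your hit. Add [14C]-uridine at dosing and also sample every flask at about five minutes and one hour. Look for a particle that appears early, contains immature rRNA and assembly factors, and matures after washout during an unlabeled uridine chase.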